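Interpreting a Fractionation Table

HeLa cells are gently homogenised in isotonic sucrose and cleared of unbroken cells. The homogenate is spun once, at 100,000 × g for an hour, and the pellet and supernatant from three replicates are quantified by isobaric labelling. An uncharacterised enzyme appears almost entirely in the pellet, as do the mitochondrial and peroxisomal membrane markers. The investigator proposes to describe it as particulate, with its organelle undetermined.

The important detail is that there was only one collecting spin, hard enough to bring down both organelles essentially completely. A particle that arrived in the first minute lies in the same pellet as one that arrived much later, so these data preserve no information about their relative speeds.

It would be premature to treat mitochondria and peroxisomes as indistinguishable if a gentle lysate had passed through many spins of gradually rising force. They can then divide differently among the pellets, probably because of size, and may be better resolved than on an 8–18% iodixanol gradient. The troublesome pairs in that design tend to be peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. Such behaviour varies between laboratories and needs confirming with markers.

Here, the investigator's reading is correct. Calculate pellet/(pellet + supernatant) for each replicate, allowing for the proportion of each fraction analysed. Confirm that a soluble marker such as lactate dehydrogenase remains in the supernatant, and report the enzyme as particulate without naming an organelle.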